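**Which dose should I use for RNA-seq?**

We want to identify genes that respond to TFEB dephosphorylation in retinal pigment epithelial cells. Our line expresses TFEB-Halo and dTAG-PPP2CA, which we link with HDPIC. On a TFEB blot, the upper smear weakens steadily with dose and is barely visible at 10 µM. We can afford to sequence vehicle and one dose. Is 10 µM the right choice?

**Best answer:** Hold off sequencing until you know where that smear went. Dephosphorylation moves TFEB down the gel while preserving total signal. HDPIC, a chloroalkane, can instead deplete TFEB-Halo, so you could end up profiling cells that simply contain less TFEB.

Box the entire TFEB region and divide by your loading control, using a lambda phosphatase lane to locate the dephosphorylated form. Do this across doses in lines with matched active PPP2CA, H118Q PPP2CA and dTAG alone. A usable dose produces a shift only with the active enzyme.

If the band just weakens in all three, no dose in that series answers your question. Rebuild with bromoTAG on TFEB and recruit the same phosphatase using BDPIC, which binds non-covalently. Begin at 100 nM for two hours and repeat the controls before choosing an RNA collection time.

Then check at endogenous expression, where the shift may be smaller, and run qPCR on several targets before paying for libraries. TFEB can enter the nucleus strongly while changing transcription very little.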